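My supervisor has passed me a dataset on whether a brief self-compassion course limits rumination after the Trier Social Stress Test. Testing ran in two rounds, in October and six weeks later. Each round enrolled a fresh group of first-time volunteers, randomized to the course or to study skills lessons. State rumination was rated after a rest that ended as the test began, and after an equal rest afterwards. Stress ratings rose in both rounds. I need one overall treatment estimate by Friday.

Does the six-week gap call for anything special? It would if the same people had returned to face the panel. Reliable rumination increases can then become very scarce even though people still report stress, and I would need to check each visit against both an early resting score and one taken just before the stressor.

But each round recruited new volunteers, so every row is a first exposure. The resting score was also taken right at the start of the test, leaving no stretch of other tasks in which rumination could drift down unseen. I can treat this as an ordinary parallel-group experiment run in two batches.

I'll plot pre-stress and post-stress scores by arm and confirm, as a routine manipulation check, that rumination rose in the controls. Then I'll regress the post-stress score on arm, pre-stress score and round, with round covering any calendar differences. After looking at residuals and missing ratings, I'll send my supervisor the adjusted difference between arms and its 95% confidence interval, using both rounds.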